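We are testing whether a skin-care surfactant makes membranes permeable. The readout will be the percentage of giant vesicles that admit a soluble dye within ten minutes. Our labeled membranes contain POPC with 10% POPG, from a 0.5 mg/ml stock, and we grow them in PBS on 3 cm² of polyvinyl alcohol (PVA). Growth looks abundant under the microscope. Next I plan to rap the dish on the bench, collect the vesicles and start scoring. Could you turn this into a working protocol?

A quick score could make your surfactant look milder than it is, because vesicles buried among neighbors may be sheltered from both surfactant and dye. Your harvest invites this. At physiological salt, vesicles on PVA tend to form tightly packed hemispheres joined to the film, and a knock releases whole clumps. Knocking is suited to low-salt buffer, where they grow as separate spheres.

The two changes that matter most are a sparse lipid coating and detachment by gentle flow.

1. Prepare plasma-cleaned glass with a spin-coated layer of 5% PVA, molecular weight near 145,000, dried for half an hour at 50°C.
2. Distribute 7.8 µl of stock evenly. This comes from 1.3 µg/cm² multiplied by 3 cm² and divided by 0.5 mg/ml.
3. After at least two hours under vacuum, hydrate with 1 ml of PBS for roughly an hour.
4. Look for crowded domes by focusing at the coating and a few micrometers over it.
5. Keeping the dish still, softly pipette 200 µl in and out just above the coating. Skip sonication, since even seconds of it leave smaller vesicles with tubules and debris.
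6. Coat the assay chamber with 3 mg/ml beta-casein for five minutes to prevent bursting, rinse with PBS, and bring the vesicles over with a cut tip.
7. Check for unblemished single vesicles around 10–100 µm wide. Clumps call for less lipid, while tubules call for softer handling.

This advice comes from qualitative images of DOPC, and your charged mixture may differ. Before the assay, grow two matching chambers, tap one and pipette the other, and count single, clustered and defective vesicles after transfer. Use the better harvest, and score dye entry only in isolated vesicles, alongside a control without surfactant.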